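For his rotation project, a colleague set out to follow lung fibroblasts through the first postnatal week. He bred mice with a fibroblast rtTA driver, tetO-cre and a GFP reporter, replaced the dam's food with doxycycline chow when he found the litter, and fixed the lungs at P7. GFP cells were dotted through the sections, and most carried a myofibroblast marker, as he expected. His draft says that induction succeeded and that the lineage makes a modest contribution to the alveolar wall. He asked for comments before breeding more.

Inject the next litter's pups with doxycycline on the day they are born. The first litter could obtain the drug only by suckling, which probably provides too little, so the modest contribution may reflect incomplete labeling. Dosing the mother by needle would still leave milk as the route. Finding the expected marker offers no reassurance, since a small sample of a lineage can show the same mix of fates as the whole.

The repeat should run as follows.

1. Keep doxycycline away from the pregnant female, so that embryonic lineages are not marked.
2. Weigh the pups at P0 and calculate each volume. Microliters equal the dose in mg/kg multiplied by the weight in grams and divided by the concentration in mg/mL. For 100 mg/kg from a convenient 10 mg/mL solution in sterile saline, a 1.3 g pup receives 13 µL.
3. Deliver that dose once, intraperitoneally, with a needle of 30 gauge or finer, and note any leakage.
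4. Supply the dam with 625 mg/kg doxycycline chow from then until the P7 harvest.
5. Examine genotype-matched animals that received no drug, in which GFP cells should be rare.
6. Determine efficiency by dividing the number of cells positive for both GFP and the driver gene's protein by all cells positive for that protein.
7. Determine fate in a separate count, as the share of GFP cells bearing each differentiation marker.

Should efficiency stay low, he needs to examine his technique before piloting extra doses. His draft should also state that labeling accumulates across the week and cannot be dated to birth.

The advantage of direct dosing is not well documented, the milk explanation is unproven, and some drivers may do well on chow. Scoring efficiency in his existing tissue alongside the new tissue will show how much he was missing.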